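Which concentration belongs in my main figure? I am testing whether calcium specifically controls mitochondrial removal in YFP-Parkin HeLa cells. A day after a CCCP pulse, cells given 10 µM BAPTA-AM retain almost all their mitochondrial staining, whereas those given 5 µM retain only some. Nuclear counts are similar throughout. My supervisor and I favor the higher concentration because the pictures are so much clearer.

The pictures cannot make this choice for you. Doubling BAPTA-AM from 5 to 10 µM can be enough to shut down general autophagy, so your clearer phenotype may include a failure to degrade any autophagic cargo. Healthy nuclear counts do not rule that out.

Run an LC3 blot covering vehicle, 2.5, 5 and 10 µM, with and without CCCP, using your existing loading schedule. For every combination, harvest one well after about 2 h in 200 nM bafilomycin A1 and a partner well without it. Correct LC3-II for loading, then subtract the partner's value from the bafilomycin value. That difference estimates flux.

Feature the dose that reduces clearance while keeping this difference close to vehicle, and show the blot beside it. If bafilomycin no longer raises LC3-II at 10 µM, those images cannot demonstrate a mitophagy-specific requirement. If no dose separates the two effects, you need other evidence.

Five micromolar can separate them in Parkin-expressing RPE1 cells, but support beyond that line is thin, so your lower dose needs testing too.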